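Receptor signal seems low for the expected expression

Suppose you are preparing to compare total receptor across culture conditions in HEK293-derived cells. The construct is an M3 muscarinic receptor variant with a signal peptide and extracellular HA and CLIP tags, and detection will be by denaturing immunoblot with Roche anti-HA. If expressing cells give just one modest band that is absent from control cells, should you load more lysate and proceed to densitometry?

The telling detail is the pairing of that antibody with this extracellularly tagged receptor. In HEK293-derived cells, its predominant form is mature and N-glycosylated, and Roche anti-HA misses that form on denaturing blots. The modest band is a faster-migrating minority. It confirms expression, but loading more will not turn it into a measure of the total. Masking by glycans and loss or alteration of the tag are only possible explanations, and the remedy does not depend on choosing between them.

1. Obtain NEB's anti-SNAP antiserum, which recognizes CLIP as well. This is the essential change, because it detects both receptor forms.

2. Lyse expressing and non-expressing cells, and heat the samples in reducing sample buffer at 60–65 °C.

3. Probe duplicate sets with anti-HA and the antiserum. Disregard bands shared with non-expressing cells. Expect the faster band on both blots and a stronger band near 110 kDa with the antiserum alone.

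4. If the cells also make a SNAP-tagged protein, run cells expressing each construct by itself. The antiserum detects that protein too, and an overlapping band would inflate your estimate.

5. To confirm the assignment, keep 6 µM tunicamycin on a culture throughout induction to block N-glycosylation. Look for disappearance of the slower band using the antiserum. Anti-HA detects the resulting non-N-glycosylated receptor, but cannot show the loss of a band it never saw.

6. Test a dilution series for linearity of both bands. If they pass, try total receptor = (mature + immature) / loading signal, using background-subtracted values throughout.

7. If they fail, choose a readout to suit the question. For relative surface levels, label intact cells with 10 nM CLIP-Lumi4Tb. For binding-competent receptor in membranes, measure specific binding of [3H]QNB at about 15 nM.

Reserve anti-HA for confirming that this construct is expressed, and compare amounts with the antiserum or one of those independent assays.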